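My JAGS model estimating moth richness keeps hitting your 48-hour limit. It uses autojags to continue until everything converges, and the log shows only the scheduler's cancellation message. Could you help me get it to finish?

Most likely autojags is waiting for every monitored quantity to converge, including latent states or richness that may never pass, and gets killed before saving.

1. Time 1,000 iterations, then replace autojags with a fixed run of three parallel chains on three cores, sized for about 12 hours.
2. Monitor only richness, community parameters and effects you report.
3. Save with saveRDS, then extend with update in chunks, saving each. Reloaded rjags models need recompiling.
4. Inspect the traces, aiming for R-hat below 1.05. Wandering chains suggest trying tighter priors or non-centred species effects.
5. Judge richness separately. In augmented models with a Beta(0.001, 1) inclusion prior, the inclusion indicators can stick when almost no species were missed, and longer runs may not help. Vary their starting values and report persistent sticking.

If the timing test itself is slow, trim any all-zero species, keeping the ceiling above plausible richness, and sum visits into binomial counts if detection doesn't vary by visit.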